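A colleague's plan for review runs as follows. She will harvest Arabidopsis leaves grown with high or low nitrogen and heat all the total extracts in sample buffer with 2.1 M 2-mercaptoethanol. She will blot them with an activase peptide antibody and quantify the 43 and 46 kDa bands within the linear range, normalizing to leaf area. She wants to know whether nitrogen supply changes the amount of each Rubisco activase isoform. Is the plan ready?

Yes. Trouble on activase blots arises when reductant is omitted and the stronger signal near 50 kDa, probably nonspecific binding to the Rubisco large subunit, is taken for a disulfide-linked complex. Here every sample is reduced, and she is measuring only the amounts of two isoforms that resolve from that position. Any faint signal remaining at 50 kDa lies outside her measurements, whatever its cause, so she needs no knockout lane or extra antibody to identify it. She should run the blots and quantify the two bands as planned.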